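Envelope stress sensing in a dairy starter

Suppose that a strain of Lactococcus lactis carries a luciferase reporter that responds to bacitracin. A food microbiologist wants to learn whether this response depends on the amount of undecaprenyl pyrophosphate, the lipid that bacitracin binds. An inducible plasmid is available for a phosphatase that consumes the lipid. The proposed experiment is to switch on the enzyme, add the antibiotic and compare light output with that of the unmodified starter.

A fall in light would not settle the question. In Bacillus subtilis, inducing an additional copy of the phosphatase gene bcrC leaves less than half the usual BceAB reporter signal at high bacitracin doses. Yet it also weakens responses to drugs that bind lipid II, while growth and the half-maximal bacitracin dose (EC50) are unaffected. Deleting bcrC is more informative, since it lowers the EC50 by about two orders of magnitude for bacitracin without a detectable effect on those other responses.

Laboratories do not all obtain the same results, and neither effect can be assumed in Lactococcus. The following procedure tests them directly.

1. Identify the main phosphatase and delete its gene, provided that the cells can live without it. B. subtilis has a backup enzyme, but this must be established for the starter.
2. Find a control drug that activates the same sensor through a different target. This control matters most, because it separates a specific effect from general dimming.
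3. Expose exponentially growing mutant and parent cultures to triplicate dilution series of both drugs, including zero.
4. Calculate luminescence per optical density. Averaging readings at 25, 30 and 35 minutes is a reasonable starting point, to be adjusted if this reporter is slower.
5. Scale each curve from 0 to 100%, fit a variable-slope model against log dose, and compare EC50 values by an extra sum-of-squares F test. Examine unscaled signals as well.
6. If the sensor controls its own synthesis, repeat with it expressed from an independent promoter.

The plasmid strain needs its own test, with both drugs on one plate and an equally induced empty-vector control. A higher bacitracin EC50 with an unaltered control response supports target dependence, and any other outcome is inconclusive.

For this starter, the microbiologist should attempt the deletion and let a bacitracin-specific change in EC50 decide the claim.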